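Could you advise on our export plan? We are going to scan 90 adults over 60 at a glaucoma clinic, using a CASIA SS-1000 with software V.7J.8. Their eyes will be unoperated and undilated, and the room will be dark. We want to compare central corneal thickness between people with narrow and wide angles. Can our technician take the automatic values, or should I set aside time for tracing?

Take the automatic values, with your normal scan quality checks. Central corneal thickness is the distance between the front and back surfaces of the cornea at its centre, and those are the only boundaries your comparison needs.

Tracing time becomes necessary on this instrument and software when the outcome is iris volume. The automatic outlines cut off the iris root and often the pupil margin, even in clear images, leaving that volume about 7-10% below an expert's on average. Neither location enters a central corneal measurement, so redrawing them would leave your numbers unchanged.

Have the technician confirm that each scan is centred, that it is free of blinks and motion, and that the two corneal lines follow the surfaces. Repeat any scan that fails, then export the thickness. Choose one eye per person in advance, or allow for paired eyes in the statistics, and report the difference between the angle groups with its confidence interval. Go ahead without budgeting for iris tracing.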